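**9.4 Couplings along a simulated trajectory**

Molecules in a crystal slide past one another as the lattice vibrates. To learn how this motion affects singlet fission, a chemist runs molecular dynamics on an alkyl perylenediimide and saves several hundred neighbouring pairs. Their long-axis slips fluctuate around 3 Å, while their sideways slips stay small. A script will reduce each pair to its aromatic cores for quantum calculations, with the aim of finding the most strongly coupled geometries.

The script should retain every chain through any atoms overlying the partner's core, keeping at least ethyl in that frame's orientation. Such contacts can strengthen or weaken the coupling, up to roughly twofold, while barely changing excitation energies. Hydrogen and methyl both remove them, so the two caps can agree and still misorder the geometries. Ethyl has had little validation, so compare capped and full-chain couplings on representative frames at one inexpensive level, lengthening the cap until they match. Treat geometries as tied unless their difference clearly exceeds the leftover error.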